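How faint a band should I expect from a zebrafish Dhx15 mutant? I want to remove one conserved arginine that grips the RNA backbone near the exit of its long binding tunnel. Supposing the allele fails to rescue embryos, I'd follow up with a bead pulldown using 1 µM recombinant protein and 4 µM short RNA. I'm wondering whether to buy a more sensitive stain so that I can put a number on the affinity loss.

It may hardly be faint at all. A severe defect in cells can go with an almost normal pulldown, as with R843C in the isolated helicase domain of human UPF1 at micromolar concentrations, where the other channel contacts seem to compensate. Carrying that over to Dhx15 is an extrapolation, and groups don't all see the same thing even with UPF1, but it is where I'd start.

Find out with one small experiment. Process wild type and mutant together at your intended concentrations, add a no-RNA bead control for each, and compare the percentage of input recovered. Reserve "doesn't bind" for a mutant indistinguishable from its no-RNA control.

A better stain won't turn that gel into an affinity measurement. For total protein P and RNA sites R, the bound fraction is [S − sqrt(S² − 4PR)] / (2P), with S = P + R + Kd. With your amounts, Kd values of 15 nM and 150 nM give over 99% and about 95% bound before washing.

Use your usual stain for the pilot, and put the money towards measuring both Kd values by biolayer interferometry.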